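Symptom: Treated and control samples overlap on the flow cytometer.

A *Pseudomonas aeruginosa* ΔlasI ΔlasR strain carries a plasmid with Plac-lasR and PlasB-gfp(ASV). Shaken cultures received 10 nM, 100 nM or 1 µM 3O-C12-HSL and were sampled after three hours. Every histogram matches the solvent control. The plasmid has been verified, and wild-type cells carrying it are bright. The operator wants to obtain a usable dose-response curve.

Suspect a shortage of receptor first. Plac-lasR can yield no detectable LasR activity in this species, probably through weak transcription, even without LacI. The bright wild type has its own lasr gene, so it does not test the cassette. This failure rests on narrow evidence, and lac promoters work in other *Pseudomonas* constructs, so confirm the diagnosis.

1. Obtain a ΔlasI host with intact chromosomal lasR and the same plasmid. Treat it and the double mutant with solvent or 1 µM signal for about six hours.
2. If only the ΔlasI host responds, use it and regard its LasR as chromosomal. If you need the deletion, express lasR from a promoter validated in your host and retest. If neither responds, check the signal stock, a higher dose and the detector settings.
3. Measure reporter decay. Wash induced cells into buffer without nutrients or signal, sample over time, and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, may be around six hours despite the tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ), so faster growth should shorten the wait.
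4. Begin with uninduced exponential cultures, because earlier fluorescence can take half a day to clear. Sample through at least six hours and choose an endpoint using both low and high doses. Low doses switch cells on later, so early sampling understates sensitivity.
5. Run solvent and log-spaced doses from about 1 nM to at least 10 µM. Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Confirm a plateau, then place closely spaced doses around your midpoint.
6. Report intensity and the fraction above an ON gate set from the solvent control, because the fraction saturates first.
7. Measure growth at every dose, since slower division leaves more GFP in each cell.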